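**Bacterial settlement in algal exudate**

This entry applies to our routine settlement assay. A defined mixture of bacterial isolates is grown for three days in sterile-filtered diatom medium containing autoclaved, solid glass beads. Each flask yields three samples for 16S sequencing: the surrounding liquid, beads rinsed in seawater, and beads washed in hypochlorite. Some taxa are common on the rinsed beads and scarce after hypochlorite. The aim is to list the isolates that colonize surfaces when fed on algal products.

1. **Score taxa that are consistently enriched on rinsed beads, relative to the liquid, as surface colonizers.** Read their loss after hypochlorite as removal of exposed bacteria. That reading would be unsafe with living algal cells, where an endosymbiont can also fade after bleaching, possibly because internal DNA is damaged or an extracellular stage is stripped away. Its location would then stay unresolved until it was imaged. Solid glass has no interior to inhabit, and these flasks contain no host cells, so the straightforward reading holds.

2. **Check the blanks before accepting the list.** Process uninoculated beads and an extraction blank with every batch. Bleached beads yield little DNA, so reagent contaminants can make up much of their library.

3. **Match the reads to the inoculated strains.** For each sample, divide a strain's reads by the total bacterial reads. Investigate any abundant sequence that matches no strain, because the flask may have been contaminated.

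4. **Compare samples within each flask.** Divide the strain's share on rinsed beads by its share in the liquid, and look for ratios above one across independent flasks. Pairing keeps differences in growth between flasks from being mistaken for attachment. If a strain is undetected in the liquid, give the two shares without a ratio.

5. **Treat signal remaining after bleach as surface residue or background.** Thick biofilm can shield cells and DNA from the wash. A strain's share can even rise as its amount falls, provided that other strains are lost faster.

6. **Report the qualifying strains as surface-attached.** Include the three percentages, the incubation time and the wash conditions so that batches can be compared. No imaging is needed to distinguish inside from outside. Limit the claim to glass in this medium, because attachment to a living diatom may differ.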